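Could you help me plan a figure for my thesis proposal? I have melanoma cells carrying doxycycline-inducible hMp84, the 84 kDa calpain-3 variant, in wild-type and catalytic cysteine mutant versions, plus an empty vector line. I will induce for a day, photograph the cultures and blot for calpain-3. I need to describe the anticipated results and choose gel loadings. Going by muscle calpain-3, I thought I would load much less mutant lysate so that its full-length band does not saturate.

Load equal amounts, and anticipate comparable 84 kDa bands with similar fragments, possibly fainter in the mutant. The muscle isoform is a poor guide to this variant's processing in melanoma cells. Your mutation also prevents only self-cleavage, so other enzymes may keep cutting.

Anticipate the clearer difference in your photographs, where essentially only the wild type should cause cell loss and detachment over time.

These expectations rest on limited evidence from transient expression. Check them by blotting attached and floating cells separately and comparing the fragments' share of total calpain-3 signal between constructs.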